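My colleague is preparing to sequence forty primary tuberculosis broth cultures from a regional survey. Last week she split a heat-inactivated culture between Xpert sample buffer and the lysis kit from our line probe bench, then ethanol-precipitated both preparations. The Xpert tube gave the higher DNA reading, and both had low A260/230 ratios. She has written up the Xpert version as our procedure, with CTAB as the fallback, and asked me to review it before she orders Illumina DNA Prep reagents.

Test whether each extract works before choosing between them. Bead-clean both, run a PCR for a mycobacterial target of around 600 bp, and take what amplifies into trial libraries. Her concentration reading cannot make this choice. Xpert buffer extracts can look plentiful and still fail library preparation, even after CTAB purification, and PCR exposes the problem cheaply. I would drop that buffer.

The better candidate is the one she set aside, our GenoLyse kit. It is alkaline, and denaturation ought to hinder tagmentation, but after purification it can perform about as well as CTAB. The mechanism is unsettled. Low A260/230 ratios are no reason to reject it, as such extracts often sequence well once bead-cleaned.

The procedure should read as follows.

1. Give heat-inactivated cells a saline wash and a DNase treatment.
2. Use GenoLyse as directed, but heat at 95°C for ten minutes.
3. Clear the lysate at 21,000 × g for ten minutes.
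4. Transfer 190 µL into 19 µL of 3 M sodium acetate, and add 1 mL of cold absolute ethanol.
5. After an hour at −20°C, pellet for ten minutes at 4°C.
6. Wash in 70% ethanol, let dry, and redissolve in 20 µL of water.
7. Clean with 20 µL of AMPure XP beads, screen by PCR, and proceed to Illumina DNA Prep.

She can expect upwards of 100 ng, though about a tenth of that may suffice. An occasional library fails despite a good PCR, so acceptance should rest on library concentration, fragment size, mapping and depth.

For ordering, multiply reads by read length and mapped fraction, then divide by 4.4 million bases. Three million 150-base reads at 80% mapping give a ceiling of about 82×, so she should plan on a median in the mid-sixties.

Experience with this route is limited, and its failure rate and resistance-calling accuracy are unestablished. She should run several individual cultures alongside CTAB, including scanty ones, before committing all forty.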